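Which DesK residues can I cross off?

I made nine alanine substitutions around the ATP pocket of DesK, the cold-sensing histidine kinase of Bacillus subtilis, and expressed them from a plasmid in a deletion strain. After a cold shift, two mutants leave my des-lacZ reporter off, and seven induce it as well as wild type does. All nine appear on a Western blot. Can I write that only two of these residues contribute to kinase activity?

Best answer: Not yet. A fraction of normal kinase activity can induce a promoter fully, so any of your seven could be badly impaired. The blot only shows that protein is present, and more replicates would measure the same ceiling again.

Measure autophosphorylation directly:

1. Purify the variants, starting with those seven, plus wild type and a control with alanine replacing the phosphoaccepting histidine.
2. Incubate equal amounts with [γ-32P]ATP, sampling while wild-type labeling is still linear. Late samples let slow enzymes catch up.
3. Run SDS-PAGE, then quantify label by autoradiography and protein by Coomassie staining. Do this at least three times.
4. Plot background-subtracted label per protein against time, and divide each mutant's slope by the wild-type slope.

Pick a cutoff outside the scatter among wild-type preparations, with 0.5 as an arbitrary start. A mutant clearly below it identifies an important residue, however normal its lacZ signal. One whose confidence interval spans it stays unresolved.

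If purification is impossible, describe the seven as sufficient for reporter control, with their kinase contribution undetermined.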